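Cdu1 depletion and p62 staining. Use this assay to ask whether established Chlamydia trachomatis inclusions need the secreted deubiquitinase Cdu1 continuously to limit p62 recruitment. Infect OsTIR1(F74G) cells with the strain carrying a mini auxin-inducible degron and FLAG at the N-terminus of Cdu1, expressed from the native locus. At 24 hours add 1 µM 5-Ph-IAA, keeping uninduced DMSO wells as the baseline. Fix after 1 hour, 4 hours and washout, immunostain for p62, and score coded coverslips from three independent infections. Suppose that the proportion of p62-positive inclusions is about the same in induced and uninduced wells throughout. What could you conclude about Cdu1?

An unchanged p62 score is informative only if uninduced inclusions carry working Cdu1 and the inducer removes it. The position of the tag bears on both conditions.

Cdu1 is exported by type III secretion, which depends on a signal in roughly the first 20–30 residues. It then anchors in the inclusion membrane through a segment near the N-terminus, with its catalytic domain facing the host cytosol. A mini degron plus FLAG places roughly 75–95 foreign residues ahead of that signal, several times its length, and is likely to prevent or severely reduce export. Because the fusion occupies the native locus, there is no untagged copy to compensate. The inclusions would then have lacked Cdu1 for 24 hours before induction, while protein retained inside the bacteria would be inaccessible to OsTIR1 and the proteasome. Even if some were exported, a degron ahead of the membrane anchor might face the lumen and escape degradation. Either failure gives matching induced and uninduced wells.

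Timing is a smaller concern. An accessible degron typically gives half-times of tens of minutes. One hour might be marginal, but four hours allows roughly eight half-times at 30 minutes each, with time for ubiquitin and p62 to accumulate. Slow depletion is therefore a less likely explanation than a defective fusion.

Nothing can be concluded about whether Cdu1 is needed continuously. The likeliest reading is that the tagged strain already behaves as a Cdu1 mutant, with elevated p62 in both groups and nothing for washout to restore. Uninduced inclusions should be compared with wild-type and cdu1-null strains, and FLAG staining examined for a membrane rim versus signal confined to bacteria. The tag should be moved to the C-terminus, and the assay repeated once that strain shows membrane localisation, a wild-type p62 baseline and inducer-dependent loss of FLAG.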